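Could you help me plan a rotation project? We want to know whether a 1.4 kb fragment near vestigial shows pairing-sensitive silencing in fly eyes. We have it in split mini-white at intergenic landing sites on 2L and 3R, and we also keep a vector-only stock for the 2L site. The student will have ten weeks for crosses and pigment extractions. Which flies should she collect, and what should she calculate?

Start by making a vector-only line at the 3R site. Split mini-white with no insert gives several times to about ten times as much pigment in homozygotes as in heterozygotes at some sites, but not all. Neither an assumed doubling nor your 2L control can supply the baseline for 3R.

At each site, she should collect heterozygotes and homozygotes of both the fragment and vector-only lines. Have her make replicate extracts of 40 heads from five-day-old females and subtract background.

She then divides the fragment's heterozygote/homozygote ratio by the vector-only ratio from the same site. If the control climbed sevenfold and the fragment line doubled, she would get 3.5, revealing repression that a twofold expectation would conceal. A value close to 1 means little or no pairing-sensitive silencing. Higher values count as evidence for it, though what they directly show is a larger fold loss of pigment in homozygotes. All four measurements belong beside each score.

Have her score 2L now, and list the 3R pigment values unscored until that control is ready.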